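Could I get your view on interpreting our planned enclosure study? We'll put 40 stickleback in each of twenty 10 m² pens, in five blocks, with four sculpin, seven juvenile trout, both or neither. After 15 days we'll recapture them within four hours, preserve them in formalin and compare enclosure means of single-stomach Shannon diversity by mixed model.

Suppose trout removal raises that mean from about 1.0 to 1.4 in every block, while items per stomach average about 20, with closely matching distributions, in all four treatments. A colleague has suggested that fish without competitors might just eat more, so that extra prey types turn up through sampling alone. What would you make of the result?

Shannon diversity came into ecology as a summary of large, roughly random samples from a community. It relies on having enough items to reveal the proportions, and on those items being fairly independent draws. A stomach meets neither condition perfectly, so both are worth checking.

Your colleague is right that small samples miss rare prey and bias the index downward. The bias is roughly the number of prey types minus one, divided by twice the item count. With six types and 20 items, that is a little over 0.1. To create a gap of 0.4 this way, fish with trout would need to contain only a handful of items while the others contained many more. Your counts match in both mean and distribution, so that explanation fails. If anything, the broader diets will be underestimated slightly more.

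The items are also not independent, because a fish feeding in one patch swallows runs of the same prey, and its stomach records only the last several hours. That limits how far you can extrapolate to its diet over weeks. It doesn't undermine the comparison, though, since every treatment is sampled over the same window, and a shift towards more mixed meals is itself a change in feeding. Digestion during recapture could erase some soft prey, but it would have to differ consistently by treatment, which is unlikely with prompt fixation and a mixed collection order.

I would take the result at face value: removing trout makes individual stickleback's recent diets more diverse, from about 2.7 to 4.1 effective prey types per stomach, or roughly 50% more. Eating more items does not explain it. Show the count distributions to answer your colleague, report the sculpin interaction, and describe the effect as greater short-term individual diet breadth. Whether the whole population's niche also widens is a separate question, which you can address from pooled diets in each pen.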